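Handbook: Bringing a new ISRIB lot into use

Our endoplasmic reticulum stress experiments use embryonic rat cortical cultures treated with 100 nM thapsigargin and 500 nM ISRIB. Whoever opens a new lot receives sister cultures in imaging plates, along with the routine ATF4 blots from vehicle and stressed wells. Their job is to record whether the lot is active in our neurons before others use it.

1. Judge activity by neuronal protein synthesis. ISRIB can partly restore it while ATF4 stays almost fully induced, so an ATF4 blot alone could condemn a good lot. After five hours of treatment, pulse for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, click-label, and image MAP2-positive cells. Cycloheximide wells establish background.

2. Include vehicle, stress alone, stress with ISRIB, and stress with 2 µM GSK2606414. The PERK inhibitor confirms that ATF4 can fall, although ISRIB need not match it.

3. Treat HEK293 cells alongside, because good ISRIB blocks their ATF4 induction.

4. Measure background-subtracted nuclear ATF4 by MAP2 status at roughly 6 and 24 hours. Non-neuronal cells should lose the signal with ISRIB, which can confuse a pooled measurement.

5. Put readouts on one scale using (stress − stress with drug)/(stress − vehicle). Accept a lot that suppresses HEK293 ATF4 and partly reverses neuronal translational repression.

6. Log neuronal ATF4 either way. Reports of its persistence are few and inconsistent, so we need to confirm our own pattern.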